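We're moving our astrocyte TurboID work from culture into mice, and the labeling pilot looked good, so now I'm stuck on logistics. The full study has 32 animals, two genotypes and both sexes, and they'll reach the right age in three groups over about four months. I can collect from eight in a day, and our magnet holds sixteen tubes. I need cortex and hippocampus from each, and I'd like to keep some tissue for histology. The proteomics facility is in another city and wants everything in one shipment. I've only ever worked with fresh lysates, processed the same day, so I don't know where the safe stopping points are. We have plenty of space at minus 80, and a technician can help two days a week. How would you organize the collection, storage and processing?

I'd snap-freeze the tissue as each group comes of age, then process everything together after the last collection. Biotinylation is covalent, and intact tissue keeps well for months at minus 80.

Plan on four to six collection days with your technician, mixing genotypes and sexes on each. Keep age, biotin dosing and the interval since the last dose constant. Perfuse with cold PBS without fixative, then split the brain at the midline. Dissect cortex and hippocampus from the same side each time, weigh them and freeze them separately in liquid nitrogen. Fix the other half overnight in 4% paraformaldehyde, sink it in 30% sucrose, and freeze it in OCT. Check beforehand on pilot tissue that one hippocampus gives enough material. If it doesn't, use both and reserve separate animals for histology.

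You'll have 64 samples, which is four full magnet loads. I'd run six smaller batches instead, three per region, leaving room in each for a pooled reference lysate and negative controls. If the 32 don't include biotin-treated mice without TurboID, add some now. Balance each batch for genotype, sex and cohort, use equal protein input within each region, and buy single lots of beads and trypsin.

For each batch, lyse, clear, measure protein and start overnight binding on day one, then wash and start the digest on day two. One or two batches a week fits your technician's schedule. The safe stops are frozen tissue, aliquoted cleared lysate at minus 80, and dried peptides. Give every sample the same number of thaws, go straight from binding through digestion, and save input and flow-through for blots.

Ask the facility now whether they want peptides or washed beads, and rehearse the whole workflow on frozen pilot tissue. Ship early in the week on several days' worth of dry ice, request a randomized run order within each region, and keep leftover lysate at home in case the box goes astray.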